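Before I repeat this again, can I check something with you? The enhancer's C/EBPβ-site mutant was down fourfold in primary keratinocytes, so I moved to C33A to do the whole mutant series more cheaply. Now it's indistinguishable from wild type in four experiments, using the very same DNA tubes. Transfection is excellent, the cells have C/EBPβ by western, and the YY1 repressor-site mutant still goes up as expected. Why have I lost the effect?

Most likely C33A cells don't support activation through that site. In HPV control regions, activating C/EBPβ sites that matter in keratinocytes can be nearly silent in C33A. The same DNA and good transfection argue strongly against a technical fault, so I wouldn't run a fifth repeat. A C/EBPβ band doesn't show that the protein is activating your enhancer, and the YY1 mutant only shows that repression works.

My first guess is that a partner or signal is missing. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that help C/EBPβ activate transcription, though that explanation is unproven. C/EBPβ also depends on phosphorylation and on neighboring factors such as AP-1, which is low in C33A. Next is isoform balance, since the inhibitory LIP form, around 20 kDa, can counteract the activating LAP forms, around 35 to 45 kDa. Check that with a C-terminal antibody, because N-terminal ones miss LIP. It's also possible that another family member, such as C/EBPα, occupies the site in keratinocytes.

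Look first at your existing data and compare wild type with the enhancerless vector in each cell type. If it is barely above that baseline in C33A, there is little activation to lose, although removing YY1 repression could still raise the signal. You can also test wild type and mutant with a LAP expression plasmid, at perhaps 10, 50 and 150 ng per well of a 24-well plate, keeping total DNA constant. Excess LAP can raise activity even in C33A, possibly indirectly, so a rise doesn't prove that the site normally works there. Watch the raw Renilla values if you use it, since C/EBPβ can shift the control too.

Even with a rescue, I wouldn't run the series in C33A, because other mutants could be falsely silent as well. The C33A pattern may not hold for every enhancer or lab, so check it by running wild type, the C/EBPβ mutant and the YY1 mutant in C33A alongside HeLa, which is cheap and can support these sites. HaCaT or N/TERT cells are also worth trying, matching the calcium conditions of your primaries as closely as you can. If the fourfold drop returns, screen there with the C/EBPβ mutant as your positive control, and confirm the key mutants in primaries. Otherwise, primaries in 96-well format will keep the cost down.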